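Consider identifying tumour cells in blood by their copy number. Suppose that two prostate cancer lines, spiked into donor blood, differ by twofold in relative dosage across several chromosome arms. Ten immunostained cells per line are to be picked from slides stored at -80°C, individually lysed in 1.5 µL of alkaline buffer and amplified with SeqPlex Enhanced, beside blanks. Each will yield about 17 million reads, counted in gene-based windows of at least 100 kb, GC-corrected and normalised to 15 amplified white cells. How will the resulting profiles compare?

Read-depth copy number calling grew up on bulk DNA, where thousands of genomes make sampling even. Here I have only a few copies of each locus, so a lost fragment is gone for good and early amplification luck persists, however deeply I sequence. Could that hide the pattern? It would have to shift whole arms by something approaching twofold. Dropout and amplification noise are mostly local, and each arm contains many windows, often hundreds, so they largely average out. GC correction and the amplified white cells remove much of the reproducible bias.

I also wonder about fixed, stained, frozen material, since some amplification methods rely on long, intact templates. SeqPlex is PCR-based and designed for scant, fragmented DNA, so it should tolerate moderate damage. Incomplete lysis or transfer may spoil an occasional cell, but would hardly create the same arm-level pattern in ten.

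I therefore expect most cells to give profiles that cluster by line, with the twofold differences visible as about one log2 unit across the affected arms, perhaps slightly compressed. Both lines should be distinguishable from the essentially flat white cells. Individual windows will be noisy, and the profiles will show relative dosage rather than absolute ploidy.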